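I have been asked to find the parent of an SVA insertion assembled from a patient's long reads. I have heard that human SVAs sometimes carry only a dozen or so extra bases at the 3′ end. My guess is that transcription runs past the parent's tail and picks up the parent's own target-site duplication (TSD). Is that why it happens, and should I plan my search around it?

That is the likeliest explanation for segments that match a candidate's TSD, and they often do. The short transductions themselves are real, reaching down to 9 bp in assembled polymorphic human SVAs. Still, tails commonly contain substitutions, so a very short segment might be altered tail resembling an A-rich TSD by luck.

Either way, a 30 bp filter could erase my best clue. I will align the insertion and 500 bp of each flank to its subfamily consensus and inspect the 3′ end myself. Next I will shortlist similar SVA bodies from GRCh38, T2T-CHM13 and the patient's assembly, and compare any extra bases with the sequence after their tails. An equal number of unrelated tails will show how easily matches arise.

If the segment is longer and maps repeatedly, I will filter on identity and reject as origins any hits followed by poly(A) or enclosed with an SVA in one TSD pair.

I will plan around the TSD search, and name a parent only if its match stands out from the unrelated tails.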